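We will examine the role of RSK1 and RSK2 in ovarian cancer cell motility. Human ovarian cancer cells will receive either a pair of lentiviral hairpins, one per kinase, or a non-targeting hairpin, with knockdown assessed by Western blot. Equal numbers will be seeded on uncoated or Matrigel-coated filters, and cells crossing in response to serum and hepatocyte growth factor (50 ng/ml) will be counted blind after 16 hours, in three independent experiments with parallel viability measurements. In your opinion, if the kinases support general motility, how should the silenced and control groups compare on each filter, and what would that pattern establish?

The count on the underside of a filter reflects how many cells survive, attach and move through the pores. An uncoated filter tests that movement, while Matrigel adds the need to penetrate matrix. Because both require locomotion, a general motility defect should appear on both.

Fewer living cells could give the same signal, since RSKs also support growth and survival. However, halving the count through growth alone would require controls to double within 16 hours while silenced cells stopped entirely. With equal seeding and typical doubling times of roughly a day or more, partial slowing would contribute much less, and the parallel viability measurements would expose substantial cell loss.

A real effect could be hidden if one kinase compensated for the other, but silencing both and confirming their depletion by Western blot largely addresses this. Conversely, an off-target hairpin effect could mimic the phenotype, which the non-targeting control cannot exclude. It would have to impair movement substantially while sparing viability. That is possible, though less likely than an on-target effect given that RSKs act downstream of HGF and ERK. Rescue or an independent hairpin pair would secure the attribution. If the kinases were dispensable and the hairpins specific, silenced and control counts would match on each filter despite good knockdown.

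If the kinases support general motility, fewer silenced cells than control cells should cross both filters, by broadly similar proportions, with absolute counts usually lower through Matrigel. With confirmed knockdown and comparable viability, this supports a contribution of RSK1 and RSK2, taken together, to movement in response to serum plus HGF. The reduced invasion would be adequately explained by reduced motility, and an additional role in matrix penetration would be suggested only by a clearly greater proportional fall on Matrigel. The pattern would not identify which kinase matters more or show that the effect is specific to HGF.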